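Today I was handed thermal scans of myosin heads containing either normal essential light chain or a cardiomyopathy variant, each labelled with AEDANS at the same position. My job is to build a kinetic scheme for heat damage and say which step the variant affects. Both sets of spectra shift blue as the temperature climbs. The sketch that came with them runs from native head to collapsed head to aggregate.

My scheme depends on what the blue species is. "Collapsed" assumes burial, yet a liberated light chain can also be bluer than a bound one. I could fit the wrong reaction perfectly.

I therefore need cold spectra of both labelled chains, alone and on heads, plus heating runs of each alone. If the isolated chains are bluer and never show a step, I'll model the signal as probable release coupled to regulatory-domain melting. I'll combine those events, since these data cannot order them. If isolated and assembled spectra agree, release alone won't account for my signal.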